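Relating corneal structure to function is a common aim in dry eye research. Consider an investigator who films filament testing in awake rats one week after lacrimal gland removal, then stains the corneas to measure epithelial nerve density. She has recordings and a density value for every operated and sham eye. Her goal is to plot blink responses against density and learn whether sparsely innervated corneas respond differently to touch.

Blinks in these recordings arise either during pressure or just after release. Recently operated eyes may blink less during pressure yet often on release, so pooling the two could reverse the plotted relationship.

Mark when the tip touches and leaves the cornea. Plot nerve density against the percentage of valid applications in which closure begins between those frames. Report separately the percentage with only a blink immediately after release, along with the sum of both percentages. Evidence for such reversals is limited, so compare the pressure and pooled plots directly. Neither establishes causation.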